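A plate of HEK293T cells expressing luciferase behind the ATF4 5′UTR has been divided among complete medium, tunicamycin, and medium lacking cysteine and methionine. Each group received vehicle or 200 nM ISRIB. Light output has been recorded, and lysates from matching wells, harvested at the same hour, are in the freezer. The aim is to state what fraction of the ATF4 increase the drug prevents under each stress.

Start with what generates each signal. Light reflects translation through the ATF4 leader and the cell's capacity to make luciferase. Endogenous ATF4 also reflects its own transcription and degradation. Nothing forces these signals to keep the same relationship across stresses.

For either one, call the unstressed level U, the stressed level S, and the level with stress plus drug I. Stress adds S − U and the drug removes S − I, giving

fractional inhibition = (S − I)/(S − U).

A surviving fraction r therefore lies only r(S − U) above baseline. Starvation induces the reporter weakly, so that gap can disappear into replicate scatter. Examine fold induction before normalizing, and distrust the ratio when S − U approaches the noise.

It follows that each stress needs its own protein measurement. Blot the frozen lysates, report both fractions, and use the blot's value for ATF4. Expect agreement with tunicamycin, whereas starvation can give complete reporter inhibition with only partial protein loss. That mismatch rests on limited evidence, and its cause and size are unsettled, so no correction factor can replace the blot.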